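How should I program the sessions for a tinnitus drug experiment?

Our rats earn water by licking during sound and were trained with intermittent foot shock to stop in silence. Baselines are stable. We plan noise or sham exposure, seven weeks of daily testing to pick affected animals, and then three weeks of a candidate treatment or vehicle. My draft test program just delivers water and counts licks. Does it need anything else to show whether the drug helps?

Yes, it needs the shocks. Under your draft, rats will discover that silent licking is safe, and even shams will cross their baseline cutoff. You would enroll unaffected animals and then judge the drug against a drifting measure.

Run your final training program throughout, in every group, without changing anyone's current. Have it punish half of silent licks at most, skip the opening two seconds of silence, and stop at two shocks per preceding band and ten per session. That can keep shams steady while affected rats continue to lick.

Enroll rats whose licks per silent trial, for at least one band, stay above the upper limit of four stable baselines across weeks five to seven. Don't select earlier, because nearly all exposed rats look positive at first.

During treatment, compare drug with vehicle, since remission or relearning can also lower licking. Check that sound-trial licking holds up too, or sedation could look like a cure. Support for this schedule is limited and extends only to seven weeks, so keep testing shams to the end.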